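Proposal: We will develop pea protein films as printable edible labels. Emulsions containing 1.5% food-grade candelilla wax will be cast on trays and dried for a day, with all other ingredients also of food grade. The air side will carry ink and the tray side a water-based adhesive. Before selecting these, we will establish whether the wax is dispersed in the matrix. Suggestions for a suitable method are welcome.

Review: Most readers will first ask whether the wax belongs in something edible, which your food-grade ingredients answer.

My concern is that the product depends on the makeup of its outermost zones, and the customary structural test reports mostly bumps and hollows. A skin that fractures flush with the material beneath it can be invisible in such a test.

Freeze-fracture SEM of slowly dried pea protein–candelilla films can show only a compact matrix with globules, probably for that reason, while wax has partly separated to both faces. You could then choose an adhesive for protein and find yourselves applying it to wax. Nor does upward creaming protect the tray side, whose layer can be the thicker one, though the evidence is limited.

Please specify that a test batch will be made with wax stained with Sudan III before emulsification, for microscopy only, since this is not a food dye. Dry it exactly like the labels. Examine cross-sections by differential interference contrast at about 200×, alongside a lipid-free film, for coloured bands. Image the ink side and adhesive side separately by SEM at 1000–2500×, searching several fields for porous crusts or irregular coatings. Reserve "dispersed" for stain spread throughout, with both surfaces in agreement.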